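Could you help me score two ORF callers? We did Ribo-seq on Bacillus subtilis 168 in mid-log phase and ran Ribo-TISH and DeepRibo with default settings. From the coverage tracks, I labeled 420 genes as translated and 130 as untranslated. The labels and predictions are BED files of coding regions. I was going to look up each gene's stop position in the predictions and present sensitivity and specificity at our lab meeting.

Score by how much of each gene was predicted. In bacteria, Ribo-TISH often calls only a short internal stretch. A call spanning the final 60 bases of a 900-base gene has the correct stop, so your lookup would accept it although most of the protein is missing.

1. For each caller, run `bedtools intersect -u -s -f 0.7 -r -a positives.bed -b caller.bed | wc -l` and divide by 420. This counts a gene once if it shares at least 70% of both lengths with a call on its strand. Present this as your main sensitivity.
2. Rerun at 0.01 and 0.9, and put all three values on the slide. The 70% cutoff tolerates moderately different starts, but it is not a proven optimum.
3. If the values are close, the lengths are probably sound. If they collapse, browse the genes matched only at 0.01 for nested fragments or overlapping neighbors.
4. Repeat with the negatives. Specificity is (130 − matched)/130. Leave calls outside labeled genes unscored.

Keep your stop lookup as an additional condition if you want to check frame. Neither test confirms exact starts.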